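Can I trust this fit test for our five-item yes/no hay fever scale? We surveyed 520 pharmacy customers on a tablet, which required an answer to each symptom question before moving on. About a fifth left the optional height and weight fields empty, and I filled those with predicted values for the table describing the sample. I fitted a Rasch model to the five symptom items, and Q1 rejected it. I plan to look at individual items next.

The tablet required every symptom answer, so everything entering your model came from a respondent. Filling blanks can manufacture Q1 misfit when item answers are replaced by their likeliest values, making them too predictable. Your predictions concern only height and weight, which play no part in this test.

Read the rejection as ordinary evidence against the model, at your chosen significance level, and carry on as planned. Compare observed and expected "yes" counts for each item across score groups, and review the wording of those that depart most.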